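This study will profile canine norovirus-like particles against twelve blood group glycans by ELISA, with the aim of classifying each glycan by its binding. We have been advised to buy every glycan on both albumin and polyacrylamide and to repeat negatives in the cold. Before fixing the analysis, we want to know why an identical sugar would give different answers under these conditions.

Rationale. Particles of canine strain C33 can bind Lewis b on albumin while reading negative on polyacrylamide. The cause is unsettled. The carrier may alter access to the sugar, or the negative reagent may coat poorly, be degraded or underloaded, or carry a shorter core. A second conjugate helps in each case. In a few experiments, the same particles bind H types 2 and 3 weakly at 4°C despite being negative at 37°C, and cooling often stabilizes weak protein-glycan interactions. For our particles and lots, we will not presume that either carrier is superior.

Classification. All twelve glycans will be tested on both carriers at 37°C, and negatives will be repeated at 4°C. A signal on just one carrier will count as a hit if unrelated glycans on that carrier stay blank. Phenotyped saliva, coated at 1:1,000, will serve to corroborate the overall pattern.

Reporting. Each hit will carry its conjugate and temperature. Glycans blank throughout will be entered as "no binding detected on albumin or polyacrylamide at 37°C or 4°C."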